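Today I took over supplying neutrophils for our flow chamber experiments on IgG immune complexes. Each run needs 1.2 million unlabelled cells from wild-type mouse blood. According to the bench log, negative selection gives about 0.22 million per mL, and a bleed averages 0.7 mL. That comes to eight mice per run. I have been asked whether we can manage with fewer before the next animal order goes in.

My instinct is to wash the blood more thoroughly, but that would only clear loose platelets. The ones that matter are already bound to neutrophils and probably drag them into the kit's waste. If Ly6G and CD41 staining shows plenty of these complexes, I should eliminate platelets before drawing blood.

I will get approval for intravenous anti-GPIbα at about 2 µg/g the evening before, handle the mice gently, and confirm by CD41 that more than 90% of platelets are gone. Doubling the yield would bring me down to four donors, since 1.2 ÷ (0.44 × 0.7) is just under four. I cannot count on that, because the evidence is thin. I need isotype controls, neutrophil counts going into and out of the kit, and checks of purity, viability, CD62L and CD11b.

Poor sticking afterwards would not necessarily mean damaged cells, since adhesion to immune complexes can require platelets at around 2 dyn/cm². I would try lower shear, then a channel pre-perfused with platelets from undepleted human FcγRIIA transgenic mice.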